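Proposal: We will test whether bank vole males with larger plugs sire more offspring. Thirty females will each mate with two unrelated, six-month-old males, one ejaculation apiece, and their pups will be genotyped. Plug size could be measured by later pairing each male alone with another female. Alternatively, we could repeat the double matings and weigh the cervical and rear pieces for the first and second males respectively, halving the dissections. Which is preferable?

Review: The economy of the second design depends on reading ownership from the place where a jointly made object comes apart. Yet materials laid against each other can fuse, and the weakest point may then lie inside one contribution. A tidy surface looks equally convincing in either case.

Here the contributions are ejaculates, and in bank voles the error has a known direction. The cervical piece can include protein from both males, leaving only a portion of the second male's plug behind it. Every milligram wrongly awarded to the first male is also taken from the second. A successful second male could therefore appear to have won with a small plug, distorting the very relationship you propose to measure. Weighing cannot reveal the amount, and no correction factor exists.

Please take the first option, since individual masses are unmeasurable in such split plugs. Rest each male for at least a week, mate him to a female who receives no other male, and weigh that plug. If animal numbers are limiting, seminal vesicle mass can substitute, once you have shown that it predicts single-mating plug mass in your colony.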